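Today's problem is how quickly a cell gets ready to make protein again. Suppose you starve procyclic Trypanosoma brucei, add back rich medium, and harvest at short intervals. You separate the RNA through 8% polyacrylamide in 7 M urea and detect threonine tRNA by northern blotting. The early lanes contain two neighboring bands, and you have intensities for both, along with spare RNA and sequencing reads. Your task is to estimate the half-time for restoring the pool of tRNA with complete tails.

Most of us would call the top band complete, plot its share against time and fit a curve. That curve would say that feeding destroys tails. The mistake lies in the labels, because on this gel the CCA-less threonine tRNA is the slower species, even with three fewer nucleotides.

Before any fitting, then, establish which end each band has. Treat deacylated RNA from time zero with CCA-adding enzyme, CTP and ATP, alongside a control without enzyme. The trimmed band should move to the mature position, which here means that it moves down as it gets longer. Check that the same band fades on refeeding and that tailless reads decline too. Expect agreement in direction only, since libraries are biased.

Now calculate f = trimmed / (trimmed + intact) for every lane. Leave out the 3′ half near 37 nucleotides, which can linger for up to two hours. Your half-time is when f has fallen halfway from its starting value to the fed baseline. For any other tRNA, repeat the end test before borrowing these labels.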